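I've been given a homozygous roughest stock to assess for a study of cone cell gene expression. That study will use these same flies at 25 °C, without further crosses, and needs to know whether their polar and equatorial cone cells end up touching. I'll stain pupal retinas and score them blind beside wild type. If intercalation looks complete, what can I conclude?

A normal result after changing every cell alike gives me pause, because competing forces can all weaken and still reach the usual outcome. Roughest is a known example. Intercalation can succeed in homozygotes and fail in mosaics, probably because unequal neighbors upset the balance of adhesion. Homozygotes alone would mislead me if I were asking whether the protein influences rearrangement.

My question, however, is where the cells end up in this very stock. The study will contain no mosaic retinas, so whatever happens between mutant and wild-type neighbors cannot change the answer.

I'll run the ordinary comparison across several pupae, after wild-type intercalation has finished. If they match, I'll report that cone cells complete intercalation in this stock at 25 °C, and the study can proceed.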